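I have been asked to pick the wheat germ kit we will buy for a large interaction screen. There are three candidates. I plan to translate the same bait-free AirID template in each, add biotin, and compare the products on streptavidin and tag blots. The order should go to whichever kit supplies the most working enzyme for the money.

I can't rank kits by AirID's own biotin band. In wheat extract the unfused enzyme doesn't detectably label itself even when active, so I would be comparing blanks.

I'll offer each product the same amount of unbiotinylated AviTag protein, sized to run separately, plus biotin, ATP and magnesium. Each kit gets a no-template control, and I'll keep the signals below saturation. This measures catalysis only, so the front-runner must also produce a bait fusion that labels a known partner. Provided it does, I'll order the kit giving the most acceptor labelling for its price.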